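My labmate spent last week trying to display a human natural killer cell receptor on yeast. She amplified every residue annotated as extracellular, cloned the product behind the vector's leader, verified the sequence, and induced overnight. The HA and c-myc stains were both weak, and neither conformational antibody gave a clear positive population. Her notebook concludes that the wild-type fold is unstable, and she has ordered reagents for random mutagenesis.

Her conclusion is premature, because she never checked where the fold ends. Annotated ectodomains can include a few largely hydrophobic residues next to the membrane. These can do the same damage as a leftover signal peptide, leaving both tags weak and conformational binding almost absent. She should delete any such residues outside the fold, retaining structural cysteines and required epitopes, and compare all four stains across three independent inductions. The evidence comes from one receptor, so rescue is not assured. If tags recover but binding remains poor, she should mutagenize the trimmed construct.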